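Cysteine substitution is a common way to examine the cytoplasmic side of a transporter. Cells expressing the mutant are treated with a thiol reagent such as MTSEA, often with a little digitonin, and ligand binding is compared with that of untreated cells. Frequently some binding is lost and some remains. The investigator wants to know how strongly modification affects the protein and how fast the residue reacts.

Remaining binding may belong to modified protein that still works or to protein the reagent never reached. Although MTSEA is described as membrane permeant, millimolar concentrations can fail to modify an internal cysteine. Access must therefore be settled first.

Run five-minute MTSEA curves, from 1 μM to 5 mM, at digitonin concentrations extending from zero past 25 μg/mL. Wash, measure specific membrane binding, and divide by the value for cells given that detergent dose alone. Uptake is unsuitable because permeabilized cells cannot accumulate substrate.

Inhibition that deepens with detergent was limited by access, and an apparent loss of half can become complete. Work at the lowest dose that maximizes inhibition while the detergent-only cells still bind well. This dose must be found for each system. A true partial effect requires a plateau with respect to both detergent and reagent.

Only then calculate k = ln(2)/(t × IC50), in seconds and molar units, and check that the parent lacking the cysteine reacts far more slowly. Extracellular cysteines and membranes with an exposed cytoplasmic face need no detergent titration.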